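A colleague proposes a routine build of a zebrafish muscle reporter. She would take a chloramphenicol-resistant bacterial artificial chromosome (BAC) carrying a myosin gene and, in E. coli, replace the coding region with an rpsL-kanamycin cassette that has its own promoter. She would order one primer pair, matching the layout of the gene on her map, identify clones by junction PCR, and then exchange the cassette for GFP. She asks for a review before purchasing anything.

She should order a second pair and build the cassette facing each way. At human transthyretin (TTR) in BAC RP11-571I2, a design following the gene fails, while the opposing design gives stable clones. Whether her locus behaves similarly is unsettled, but if it does, her single design would leave nothing to exchange for GFP.

1. Define U as the 50 sense-strand bases preceding the start codon and D as the 50 following the stop codon. Read the cassette from promoter to kanamycin end, and write primers 5′ to 3′.

2. To follow the gene, join U to the cassette's first 24 bases, and join the reverse complement of D to the reverse complement of its last 24. To oppose the gene, swap those two cassette-binding segments.

3. Make both products with fresh reagents and electroporate them separately into one batch of recombination-induced cells. Select with kanamycin and chloramphenicol. Screen equal colony numbers across both junctions, with primer pairings suited to each direction.

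4. Retransform positives into streptomycin-resistant DH10B under the same selection to shed unmodified copies. After regrowth, require a correct pulsed-field restriction pattern and streptomycin sensitivity.

5. Use whichever passes. If neither does, try a known working target and examine induction, primers and BAC integrity.

6. Restore recombination functions and insert GFP in the myosin gene's direction under streptomycin and chloramphenicol. Retransform, digest, and sequence the insert and junctions.

"What actually goes wrong at TTR?" she asks. "And would a different explanation change my plan?"

Orientation itself is the likely cause, but the mechanism is unknown, and flipping the cassette also brings new primers and a new product, which could cure a reagent fault. Her plan stays the same, because a clone that passes is usable under either explanation. She would need to repeat a failed design with new primers before blaming its direction. For this reporter, she should build both and advance one that passes.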